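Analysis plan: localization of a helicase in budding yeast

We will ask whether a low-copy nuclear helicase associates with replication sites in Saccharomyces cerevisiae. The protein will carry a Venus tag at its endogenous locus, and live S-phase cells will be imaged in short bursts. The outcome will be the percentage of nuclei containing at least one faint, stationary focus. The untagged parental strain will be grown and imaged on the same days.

The primary comparison will be between the fusion and a strain expressing Venus without the helicase. The parent will serve only to measure autofluorescence, since it cannot reveal foci that arise from the tag.

This choice rests on growing E. coli, in which free Venus from the recG or rep promoter produces apparently stationary foci in close to 30% of cells, against less than 1% without Venus. Laboratories differ in what they find, and the effect's extension to yeast is unproven. We will therefore adopt the bacterial controls as a first approach and determine the background here.

1. We will make the control from the fusion construct by removing the helicase coding sequence and retaining its transcription and translation signals. An untagged helicase gene will be supplied if growth requires it.
2. We will verify comparable nuclear brightness before scoring, because unequal signal could generate or conceal a difference. A mismatched control will be adjusted first.
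3. Fusion cells arrested in G1 will provide the non-replicating comparison, with arrest confirmed by DNA content.
4. All samples will be acquired with identical settings in at least three independent experiments.
5. A scorer blind to sample identity will count stable and transient foci separately, using displacement and duration criteria fixed in advance.
6. Sensitivity will be calibrated with tagged standards of known copy number under our imaging conditions.
7. For each experiment, we will calculate two differences in the percentage of nuclei with stable foci: S-phase fusion minus S-phase Venus alone, and S-phase fusion minus G1 fusion.

An excess over Venus alone that persists equally in G1 will leave fork binding unresolved. No excess over Venus alone will be reported as binding undetected at the calibrated limit, without implying absence. We will conclude that the helicase associates with replication sites only if both differences are positive and exceed replicate variation.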